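A wet film of virus left on bare steel for a day can lose most of its recoverable infectivity. An antiviral coating judged against that steel may therefore seem worthless, although it performs well against inert plastic.

Similarly, worms cannot metabolise L-glucose, the mirror image of ordinary glucose, yet can respond to it. Used as the only control, it makes a real sugar response look smaller. Both controls do some of the treatment's work.

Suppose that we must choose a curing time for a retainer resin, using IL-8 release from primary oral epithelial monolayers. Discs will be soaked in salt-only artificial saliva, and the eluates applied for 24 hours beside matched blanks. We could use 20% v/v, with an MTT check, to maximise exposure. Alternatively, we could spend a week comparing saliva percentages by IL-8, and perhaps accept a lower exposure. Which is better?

The first option assumes that its reference does nothing, so any response to the reference would be silently discounted.

| Role | Surfaces | Worms | Resin |
|---|---|---|---|
| Treatment | Coating | Glucose | Eluate |
| Comparator | Steel | L-glucose | Blank saliva |
| Revealing baseline | Plastic | Water and sorbitol | Medium |

Against a stimulating blank, undercured resin could pass.

Take the second option. For unknown reasons, 5–20% salt-only saliva can raise monolayer IL-8 dose-dependently, up to roughly 15-fold on limited evidence, and MTT misses it. Test 1, 2.5, 5, 10 and 20% against medium, and choose the highest within a preset tolerance. If all fail, pilot 3D tissue, where saliva gives no consistent IL-8 rise, and confirm that it responds to a known irritant.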